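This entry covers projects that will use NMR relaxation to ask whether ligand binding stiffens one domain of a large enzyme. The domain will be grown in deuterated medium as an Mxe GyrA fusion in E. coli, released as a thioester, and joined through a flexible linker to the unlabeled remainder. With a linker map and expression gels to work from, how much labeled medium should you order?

1. Pilot several junctions unlabeled before ordering, because Lys, Arg and Gln junctions often lose about half to cleavage inside cells.
2. Include Gly, which yields well despite its reputation. Compare substitutions with the native residue, since position may explain the difference.
3. Estimate intact fusion on your gels. The pattern comes from one protein's flexible linkers, and labs report differing results.
4. Release, ligate and assay each candidate, because only working enzyme counts.
5. Take the junction giving the most functional product per liter, and estimate your order by dividing the amount needed by that yield.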